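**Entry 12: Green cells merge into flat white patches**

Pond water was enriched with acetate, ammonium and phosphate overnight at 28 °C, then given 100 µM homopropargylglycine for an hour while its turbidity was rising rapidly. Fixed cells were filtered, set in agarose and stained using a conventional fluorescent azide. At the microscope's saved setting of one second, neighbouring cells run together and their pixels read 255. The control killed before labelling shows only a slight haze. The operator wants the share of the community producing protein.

The usual approach is to embed, click with conventional azide and photograph the membrane, and its flaw is that it hides weakly labelled cells. Starved communities given only nanomolar label suffer most, because agarose and membrane raise the background while the less efficient azide yields little signal. They call for picolyl azide on unembedded filters, with any embedding postponed and the cells transferred to gelatine.

That condition is absent here. The enrichment was growing rapidly, received plenty of label and now overloads the camera. The patches come from overexposure. Keep the usual preparation and proceed as follows.

1. Return to the stained filter and reduce the exposure, trying a few tens of milliseconds first. Adjust until individual outlines appear and the brightest cells read below 255.
2. Inspect the DAPI channel. If cells physically overlap, filter a smaller volume of the fixed sample and embed it as before.
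3. Stain any remaining wedges, including killed controls, in freshly made copper mixture with the same conventional azide. Allow 30 minutes in the dark at room temperature.
4. Rinse in three changes of ultrapure water, dry, add DAPI and mount with the cells still on the membrane.
5. Record fields covering at least 800 cells for every replicate. Use the new exposure throughout, and rephotograph the controls at that setting too.
6. Place the intensity cutoff so that less than 2% of the killed population exceeds it. Discard green specks that lack a DAPI partner.
7. Divide the labelled cell count by the total cell count and multiply by 100.

The fault is corrected when labelled cells are separate, unsaturated and well above the control. Discard the one-second images, since merged outlines spoil counts and clipped pixels spoil intensity measurements. There is no need to buy another dye or repeat the incubation.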